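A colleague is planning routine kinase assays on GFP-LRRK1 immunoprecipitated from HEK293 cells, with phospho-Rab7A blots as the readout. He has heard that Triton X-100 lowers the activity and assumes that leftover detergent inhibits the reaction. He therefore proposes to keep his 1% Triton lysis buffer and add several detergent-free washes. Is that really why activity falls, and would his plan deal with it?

He is right about the effect. GFP-LRRK1 from these cells is less active when prepared in 1% Triton than in 0.3% CHAPS or 1% digitonin, even though about as much protein reaches the beads. The pull-down looks healthy while the assay reads low.

The reason is unsettled. Carryover is one possibility, but Triton could also separate an active multimer or remove a binding partner. Extra washing addresses only carryover, and could not return a partner already discarded with the lysate. Excluding Triton from both lysis and washes covers all three explanations.

His revised procedure should run as follows.

1. Express GFP-LRRK1 and, in separate dishes, a kinase-inactive version to define background. For a positive control, give an extra wild-type dish 160 nM PMA for 30 minutes before harvest. With CHAPS lysis, this raises activity severalfold.
2. Lyse in 0.3% (w/v) CHAPS. This is the change that matters most. Digitonin at 1% (w/v) also works but costs more. Add phosphatase inhibitors, since activity depends on LRRK1 being phosphorylated.
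3. Mix 1 mg of lysate with 10 µL of packed anti-GFP nanobody beads for two hours.
4. Using Triton-free 25 mM HEPES pH 7.5 containing 10 µM GTPγS, wash twice at 500 mM NaCl and once at 150 mM NaCl. Follow with one wash in kinase buffer.
5. Supply 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate, and incubate at 30 °C for 30 minutes. Run recombinant LRRK1 alongside as a benchmark, which the beads may approach without matching.
6. Blot for Rab7A phospho-Ser72, total Rab7A and LRRK1. With the reaction and detection in their linear ranges, compare (phospho-Rab7A / total Rab7A) / LRRK1 signal.

He does not need to settle the mechanism first. He should drop the extra washes and make up CHAPS lysis buffer before harvesting.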